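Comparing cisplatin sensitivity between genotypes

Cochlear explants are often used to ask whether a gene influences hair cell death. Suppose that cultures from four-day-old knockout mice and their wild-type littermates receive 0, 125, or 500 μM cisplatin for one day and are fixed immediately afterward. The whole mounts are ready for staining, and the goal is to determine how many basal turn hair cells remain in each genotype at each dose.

The customary readout is a tally of MYO7A-positive cells, but it confuses loss of a protein with loss of a cell. At the highest dose here, an almost complete epithelium can appear empty, probably because translation is inhibited. A further day without cisplatin brings back nearly all the staining.

Survival must therefore be judged morphologically. Counterstain with phalloidin and a nuclear dye, and credit one hair cell for each bundle or cuticular plate overlying an intact nucleus. Do not require MYO7A labeling. Compare genotypes using these counts per 100 μm of matched basal turn.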